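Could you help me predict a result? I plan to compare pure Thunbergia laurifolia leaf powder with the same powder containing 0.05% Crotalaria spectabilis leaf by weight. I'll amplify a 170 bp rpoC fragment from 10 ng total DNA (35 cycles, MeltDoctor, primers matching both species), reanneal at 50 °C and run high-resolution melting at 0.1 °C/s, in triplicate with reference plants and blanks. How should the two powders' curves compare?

The main issue is how much of your final amplicon will come from Crotalaria. If both leaves yield similar amounts of DNA, 0.05% gives you about 5 pg in a 10 ng reaction. Because rpoC is a multicopy plastid target, that should be enough to amplify. However, your primers copy both species, so they rise together and plateau together, leaving roughly one Crotalaria molecule in 2,000. Extra cycles won't enrich it.

Melting reports the whole pool, and usually needs a minor sequence to make up roughly 1 to 10% to separate it from normal well-to-well variation. Reannealing could help by forming early-melting heteroduplexes, if the sequences are similar enough to pair, but these would make up only about 0.1% of duplexes at most. A slow ramp can't recover so small a signal.

Could differences in plastid content, extraction or amplification favour Crotalaria enough? You would need a combined advantage of roughly twentyfold to two-hundredfold. A few-fold difference is plausible, but that much is unlikely with primers matching both species.

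I expect the two powders to give indistinguishable curves, with the same melting temperature and shape as your T. laurifolia reference, even if pure C. spectabilis separates clearly. The adulterated powder will look pure, so a matching curve cannot exclude contamination at this level. To detect 0.05%, use Crotalaria-specific qPCR or digital PCR, checked against spiked powders, or measure its pyrrolizidine alkaloids, including monocrotaline and its N-oxide, by LC-MS/MS.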